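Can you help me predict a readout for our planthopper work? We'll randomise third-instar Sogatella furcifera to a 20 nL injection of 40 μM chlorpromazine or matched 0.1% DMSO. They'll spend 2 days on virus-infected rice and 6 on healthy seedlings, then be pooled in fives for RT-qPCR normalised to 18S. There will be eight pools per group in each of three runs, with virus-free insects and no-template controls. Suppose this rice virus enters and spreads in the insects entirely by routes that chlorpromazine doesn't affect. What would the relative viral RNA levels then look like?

Let's start with what the qPCR counts, which is viral RNA relative to host 18S in the surviving insects. After six days on healthy seedlings, ingested sap should have largely cleared, so we are mostly measuring how many nymphs became infected and how far the virus multiplied. With entry and spread unaffected, the drug needs another way to move that number.

Could it kill selectively? We inject 20 nL at 40 μM, which is 0.8 pmol, or about 0.3 ng. In a nymph of roughly 0.3 to 0.5 mg, that averages around 2 to 3 μM before clearance, below the tens of micromolar usually associated with cytotoxicity. Injection injury is shared with the controls. Even 20% extra mortality, falling entirely on average carriers, would change little; halving the signal would require substantial, preferential loss of heavily infected insects. That is unlikely, and survival counts would reveal it.

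Could they feed less? Chlorpromazine blocks amine receptors, so some early sluggishness is possible. It would have to suppress feeding through much of the two-day acquisition period to reduce infection appreciably, which seems unlikely from one small dose. Comparing honeydew output would check this.

So we expect both exposed groups to be clearly positive at similar levels, with a chlorpromazine-to-DMSO ratio near 1 and a ΔΔCt near zero. Individual pools may scatter several-fold as the number of infected insects varies, but there should be no consistent reduction across runs. Virus-free insects should give only 18S, and no-template controls should stay negative.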